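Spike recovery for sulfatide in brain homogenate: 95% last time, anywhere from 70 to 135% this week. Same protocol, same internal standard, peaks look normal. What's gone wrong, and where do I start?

My best bet is inconsistent sampling or spiking, since recoveries scatter on both sides of 100%. Brain is rich in sulfatide, so small differences between aliquots become large errors when you subtract the background. If the endogenous amount is three times the spike, a 10% difference moves recovery by 30 points. Check that ratio first, especially if this week's tissue contained more white matter. The fix is to homogenise thoroughly, mix between aliquots and dilute until the spike at least doubles the endogenous amount.

Next comes incompletely dissolved spike or internal standard, because sulfatide can come out of cold stocks. Warm them to room temperature, sonicate for five minutes in 2:1 chloroform:methanol and dispense with a glass syringe.

Third is variable extraction or ion suppression that the standard isn't tracking. Sulfatide partly enters the aqueous phase, so add the standard before extraction and keep solvent ratios and salt constant.

To separate these, reinject one extract five times, then prepare triplicates of one homogenate unspiked, spiked before extraction and spiked afterwards. Scattered reinjections implicate the instrument. Scattered unspiked samples with steady internal standard areas point to sampling. Scatter in both spiked sets alone suggests dispensing, while scatter only in those spiked beforehand suggests extraction.

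If one calibration served several days, also plot recovery against injection time, since sphingolipid area ratios can drift even with a deuterated standard. If there's a trend, rerun spiked and unspiked pairs together beside a fresh curve.

If the scatter persists, try a single-phase methanol extraction and measure recovery with a labelled sulfatide distinct from your internal standard, which avoids background subtraction.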